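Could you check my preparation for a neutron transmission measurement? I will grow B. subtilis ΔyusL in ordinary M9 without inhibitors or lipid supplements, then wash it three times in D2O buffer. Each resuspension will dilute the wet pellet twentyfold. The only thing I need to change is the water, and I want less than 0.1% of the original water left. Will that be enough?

Yes, it will. Counting dilutions becomes risky when this strain must exchange its membrane chains under cerulenin in heavy-water minimal medium. Clearance plus adaptation is then said to need five to eight passages, with readiness judged from GC/MS and stable growth.

You are exchanging only water, which crosses the membrane rapidly and requires no growth. Three washes leave (1/20)³, or about 0.013%, of the original water, comfortably inside your target. Resuspend thoroughly, keep the tubes capped against atmospheric moisture, and use the three washes you planned.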